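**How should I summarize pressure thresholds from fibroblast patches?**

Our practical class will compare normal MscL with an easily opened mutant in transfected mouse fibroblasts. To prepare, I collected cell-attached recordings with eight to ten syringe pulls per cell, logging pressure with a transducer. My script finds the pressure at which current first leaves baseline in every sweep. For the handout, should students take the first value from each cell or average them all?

Traces like these arise as suction stretches membrane that is still supported by the cytoskeleton. That support probably resists the first pulls and weakens with later ones. Thus one patch can progress from partial responses, which look like clusters of little spikes, to full responses, which are larger, less noisy and stop sharply when you let go.

Both of your options can hide the mutant's sensitivity. First values often come from partial responses, where the channels can look alike, while an overall average blends those with the informative sweeps.

Have students label shuffled current traces by shape, without seeing genotype or pressure, and remove any that never settle back. Then run your script and calculate separate partial and full means for each cell. Compare genotypes on the full means, counting each cell once. If a cell has no full response, leave that entry blank. Students should also report the partial means, how many pulls conversion took and what fraction of cells never got there.

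The basis for this is slim and comes from neurons. Before writing the handout, plot threshold against pull number and see whether the full values plateau near those of excised fibroblast patches.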